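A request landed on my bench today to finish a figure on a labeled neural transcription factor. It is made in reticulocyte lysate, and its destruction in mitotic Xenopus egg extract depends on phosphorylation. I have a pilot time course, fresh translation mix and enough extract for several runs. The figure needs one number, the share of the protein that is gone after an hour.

Reticulocyte lysate contains kinases, so my substrate may start out phosphorylated. That could speed its conversion to a hyperphosphorylated form that escapes destruction, making my number too low. I will incubate half the translation with bead-bound alkaline phosphatase for 30 minutes at 37°C, then put both halves through desalting spin columns so that no beads reach the extract. I will compare them in the same extract, summing all bands against time zero. Only one protein supports this concern, so I will keep the treatment only if it makes degradation more complete.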